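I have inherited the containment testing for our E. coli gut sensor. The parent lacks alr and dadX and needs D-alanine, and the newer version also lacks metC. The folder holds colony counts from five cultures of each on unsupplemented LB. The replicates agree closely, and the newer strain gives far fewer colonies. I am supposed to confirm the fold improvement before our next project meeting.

My worry is that these counts include only escapees sturdy enough for LB. A mutant making barely enough D-alanine probably bursts there, and would do so in every replicate. Real escape could be around ten times higher, and the gap between strains could close.

So I need osmoprotective plates too. I'll autoclave 75 g/L brain-heart infusion with 20 g/L agar, autoclave 200 g/L sucrose with 10 mM magnesium sulfate separately, and combine them one to one.

I'll split fresh, washed, independent cultures of both strains between that agar and LB, each with and without 200 µg/mL D-alanine. They stay at 37°C until counts level off. Each candidate gets restreaked on the selective agar it came from, or I could lose the fragile ones during confirmation.

Then I'll calculate confirmed escapees per viable cell and the parent-to-mutant ratio, with confidence intervals, for each medium. Each strain's higher frequency is the one I'll present as its containment figure. Even if the advantage disappears, I won't call the deletion useless, since clearance from the gut needs its own test.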